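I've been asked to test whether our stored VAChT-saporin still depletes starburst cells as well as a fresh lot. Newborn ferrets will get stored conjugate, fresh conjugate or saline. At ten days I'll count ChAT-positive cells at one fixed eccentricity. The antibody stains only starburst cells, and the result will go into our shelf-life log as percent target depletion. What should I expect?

Regional differences in density would be the obvious objection, but sampling at one eccentricity removes it. More interesting is that I'll be using a killing agent and counting only its intended victims. Clean staining doesn't guarantee a clean lesion, so such counts can hide heavy losses elsewhere. This conjugate can take out horizontal cells as severely as starburst cells, and anyone attributing a phenotype to starburst loss would need a full-depth survey with calretinin or calbindin.

But my only output is target depletion. Horizontal cells may well die, and counting them wouldn't change how many starburst cells remain.

I'll proceed with ChAT alone, average cells per millimeter within each animal, and calculate 1 − (treated density / saline density) for each lot. At an effective dose, fresh conjugate should remove most starburst cells. The stored lot should match it if it still performs, and leave more behind if it has weakened appreciably.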